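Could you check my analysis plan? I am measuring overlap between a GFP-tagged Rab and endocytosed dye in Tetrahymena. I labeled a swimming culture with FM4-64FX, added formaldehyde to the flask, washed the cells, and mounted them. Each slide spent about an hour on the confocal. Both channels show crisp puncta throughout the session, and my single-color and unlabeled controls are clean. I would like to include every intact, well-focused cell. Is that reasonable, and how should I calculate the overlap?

Yes, include them all. Extra screening matters when living Tetrahymena are immobilized under a coverslip, especially in polyethylene oxide, where they can gradually develop apparent multivesicular phagosomes that gather the dye. Your cells were fixed while swimming, so they could not form these structures on the slide.

Proceed with the standard calculation. In single confocal planes, threshold each channel separately to keep the bright puncta. For each color, sum its intensity where the two masks coincide and divide by its total within its own mask. Report both fractions for each cell.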